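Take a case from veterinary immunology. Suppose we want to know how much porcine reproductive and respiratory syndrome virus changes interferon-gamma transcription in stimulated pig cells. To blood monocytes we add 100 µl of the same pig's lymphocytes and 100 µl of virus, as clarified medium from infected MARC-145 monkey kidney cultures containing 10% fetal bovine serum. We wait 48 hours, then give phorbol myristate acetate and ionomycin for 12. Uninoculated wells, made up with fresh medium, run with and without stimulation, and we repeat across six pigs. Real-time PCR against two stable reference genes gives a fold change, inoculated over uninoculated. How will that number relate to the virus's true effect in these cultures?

Your inoculated wells receive spent medium and monkey cell material as well as virus, so I would ask how much those could shift interferon-gamma. Clarification removes most debris, and pigs not previously immunised with MARC-145-grown material should mount little response to the remainder within 60 hours. Serum is largely matched if your fresh medium contains the usual 10%. Soluble mediators could have some effect, but phorbol ester and ionomycin bypass surface receptors and drive transcription very strongly. Carryover would have to substantially change the lymphocytes' ability to respond, which is unlikely with an ordinary stock.

Nutrient depletion is the other possibility, since the inoculum makes up perhaps a third to a half of the volume. However, the rest is fresh, and the lymphocytes are mostly resting for the first 48 hours, so starvation is unlikely.

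I would expect your fold change, comparing stimulated inoculated with stimulated uninoculated wells, to approximate the virus's true effect in direction and size. That includes indirect effects through monocytes. Carryover probably contributes little to a clear change of roughly twofold or more. If you need to interpret a much smaller shift, matched medium from uninfected MARC-145 cultures would help resolve it.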